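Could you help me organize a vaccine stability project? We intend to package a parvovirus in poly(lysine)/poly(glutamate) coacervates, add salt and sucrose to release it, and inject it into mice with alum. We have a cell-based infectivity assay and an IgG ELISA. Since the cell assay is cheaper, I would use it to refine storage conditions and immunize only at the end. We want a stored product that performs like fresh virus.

Infectious titer and antibody response can come apart. Virus prepared your way raises less IgG than the same nominal dose of free virus, even unheated, while heated free virus with no measurable infectivity still raises some IgG. The coacervate deficit is known for porcine parvovirus with 400-residue polypeptides, partly dissolved and given intramuscularly with aluminum hydroxide to BALB/c mice. It concerns binding antibody and does not establish poorer protection. Check your own system at the outset, as follows.

1. Examine the released material microscopically at the concentration you will inject. Some coacervate survives 0.5 M NaCl with 1 M sucrose, although the titer is about what 2 M NaCl yields.

2. Immunize before heating anything, which is the most important change. Compare coacervate-derived antigen with free antigen in buffer and free antigen in your release solution, using equal antigen and alum. Add a group given only polypeptides. Without the release-solution group, you could blame the polymers for an effect of salt and sucrose.

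3. Assay a dilution series of each serum on native antigen. Express the coacervate group's geometric mean titer relative to each free-antigen group, with confidence intervals.

4. Follow up a shortfall by mixing a fixed amount of antigen with alum in buffer, release solution, and release solution containing polypeptides. Centrifuge, and calculate adsorption as 1 − (supernatant antigen / total antigen). Include tubes without alum, since droplets also pellet.

5. Where release solution alone reduces adsorption or IgG, try diluting or exchanging it, and make sure droplets do not reappear. Otherwise, try removing the polypeptides ahead of the alum and measure antigen recovery. Charge-patterned or shorter polypeptides may help release, though shorter ones can protect less well against heat. Verify whichever change you make by immunization.

Book the unheated mouse experiment now, and refine storage for the formulation that the antibodies favor.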